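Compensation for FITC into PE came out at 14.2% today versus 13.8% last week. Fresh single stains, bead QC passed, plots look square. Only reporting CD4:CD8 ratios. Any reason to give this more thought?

No, a change from 13.8% to 14.2% is ordinary run-to-run variation. Compensation values are estimated from your controls, so small differences in detector response and in the events collected will move them by a few tenths of a percentage point. With fresh single stains, passing bead QC and square plots, you have already done the checks that matter.

CD4 and CD8 populations are also bright and well separated, so a difference this small should have no meaningful effect on which gate a cell falls into, or on your ratio. Use today's matrix with today's samples and leave last week's data with their own. There is no need to rerun anything or adjust the value by hand to match.

I would only look again if the value jumped by several points at unchanged settings, climbed steadily over successive runs, or the populations started to lean diagonally. Go ahead and report your ratios.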